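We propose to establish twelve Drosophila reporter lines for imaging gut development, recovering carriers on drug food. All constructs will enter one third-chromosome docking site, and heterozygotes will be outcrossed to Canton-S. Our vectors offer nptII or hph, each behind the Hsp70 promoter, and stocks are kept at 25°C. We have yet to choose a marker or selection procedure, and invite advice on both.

Reviewer's response: The two vectors look interchangeable because they share a promoter, but it is a conditional one. What escapes from such a promoter without its stimulus may sustain one function and not another, probably because their requirements differ. A single untested procedure could therefore kill the larvae you mean to keep, and good reporter lines would be written off.

Which marker is vulnerable is a matter of experience. Hsp70 leak can be adequate for G418, puromycin and blasticidin while failing for hygromycin B. As you have the choice, I recommend nptII with G418. If you take hph, schedule 37°C water baths of 30 minutes, beginning 24 hours after setup and recurring every two days through day 7.

Neither choice excuses you from calibration, because a marker that needs no heat at one site can need it at another. Put the outcross and plain Canton-S through a dose series with vehicle controls, with and without heat, at four vials per condition. Select the lowest dose that eliminates Canton-S without appreciably reducing carrier survival, and omit heat only if the unheated vials meet that standard.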